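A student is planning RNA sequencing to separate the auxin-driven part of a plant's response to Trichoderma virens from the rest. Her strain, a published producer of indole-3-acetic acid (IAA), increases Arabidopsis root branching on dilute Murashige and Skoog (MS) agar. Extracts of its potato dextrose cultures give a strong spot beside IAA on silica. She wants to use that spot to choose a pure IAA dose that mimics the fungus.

**Why can't this spot set the dose?**

It is qualitative and, more importantly, reflects growth in rich broth. The same fungus may make no detectable IAA in dilute MS, despite added tryptophan and despite stimulating roots. She could end up crediting shared gene responses to a hormone the fungus never supplied.

**What should she do before sequencing?**

She should prepare parallel cultures in broth and her liquid plant medium, each with and without 10 mM tryptophan, alongside uninoculated blanks. She then chromatographs ethyl acetate extracts of the acidified filtrates and stains with van Urk and Salkowski reagents. Because T. virens can make another metabolite that migrates with IAA, a candidate must also share the standard's colour and increase with tryptophan. She checks activity by treating DR5::GUS seedlings for 24 hours, with solvent and IAA controls.

**What if only the broth extracts pass?**

The assays work, but she cannot describe an IAA treatment as mimicking fungal output. Low or root-induced production is still possible, so she should measure co-culture agar by mass spectrometry before choosing any matching dose.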